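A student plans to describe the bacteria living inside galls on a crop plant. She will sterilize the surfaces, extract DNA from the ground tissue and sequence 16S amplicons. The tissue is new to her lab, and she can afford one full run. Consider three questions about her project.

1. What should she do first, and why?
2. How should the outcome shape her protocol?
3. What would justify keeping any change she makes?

1. She should sequence a few extracts and a blank, using chloroplast-discriminating V5–V7 primers and size selection. Bacterial primers also copy plant organelle genes, and these precautions can leave anything from almost no host reads to over 90%.

2. If host reads are scarce, she proceeds. If they abound, she adds host-matched blocking oligos with 3′ C3 spacers to the first PCR, targeting whichever organelles appear.

3. Labs get differing results, so she compares identical extracts blocked and unblocked. She keeps blockers if the bacterial share rises without taxa consistently disappearing at equal bacterial depth.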